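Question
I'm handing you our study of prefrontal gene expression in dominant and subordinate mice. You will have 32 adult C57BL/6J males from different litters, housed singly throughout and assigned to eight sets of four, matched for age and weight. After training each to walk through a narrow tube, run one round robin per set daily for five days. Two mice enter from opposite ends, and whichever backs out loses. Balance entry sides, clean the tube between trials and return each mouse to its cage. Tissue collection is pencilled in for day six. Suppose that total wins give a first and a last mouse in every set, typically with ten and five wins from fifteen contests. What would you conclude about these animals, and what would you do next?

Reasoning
Ten wins against five sounds like a real difference, so let me compare it with what a hierarchy would give. Each mouse meets three opponents five times, and a perfectly stable order produces totals of fifteen, ten, five and zero. If every contest were a coin toss, each mouse would average 7.5 wins with a standard deviation of about two. The best of four would typically sit a little over one standard deviation above that, and the worst equally far below. That comes to about ten and five, which is just what you have.

Could a strong hierarchy be hidden by the procedure? Side bias and lingering odour are poor explanations, since sides are balanced and the tube is cleaned, and training should have reduced hesitation. Housing matters more. These males meet only briefly in a tube, so they have no home-cage relationship for the test to reveal. They could still differ in persistence, or winning could feed back on itself until an order forms. Either effect, if strong from the start, would spread the totals further than this. An order emerging only in the last two days remains possible, however, and the totals could conceal it.

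The existing records can test that. There are 48 pairs, each with four day-to-day transitions, giving 192 opportunities for a winner to repeat. Chance predicts about half, while a developing hierarchy predicts repeats climbing well above that, with consistent ordering by days four and five.

Collecting anyway would not settle the matter. Expression differences might reflect recent winning or losing, a null result might mean only that the labels were arbitrary, and the animals could never be retested.

I am confident that these totals do not establish dominant and subordinate animals, although they do not prove the mice identical. I would cancel the day-six collection and examine the pairwise records. If an order seems to be emerging, I would collect only after it predicts several further days of contests. Otherwise, I would restart with group-housed males whose ranks are demonstrably stable.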